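Dear student,

A physiologist would naturally assume that mouse fat waits most safely on ice. In fact, chilled pieces produce less resting heat even once rewarmed, and nobody knows why. Brown fat still reaches its usual output when stimulated, so the obvious health check misses the loss.

A cell biologist places similar trust in heat-inactivated serum. Cells grow in it, yet less of the signalling protein Wnt3a travels with its carrier, afamin, which heating probably harms. Each convention spares something robust, and that conceals what has gone. Now consider your project.

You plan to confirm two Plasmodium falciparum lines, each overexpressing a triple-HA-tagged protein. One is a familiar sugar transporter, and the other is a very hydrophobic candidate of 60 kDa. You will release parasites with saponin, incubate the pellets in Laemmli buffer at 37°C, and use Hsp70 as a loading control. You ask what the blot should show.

Your incubation is the trusted convention, and Hsp70 and the sugar transporter are your health checks. Both could give handsome bands beside an empty candidate lane, tempting you to discard a good line.

Neither story tells us which temperature is safe. That comes from blotting experience: even 37°C can make a very hydrophobic protein vanish when room temperature would reveal it. It probably aggregates. The evidence is too slight for me to say whether yours will, so let your first gel decide.

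Digest the washed pellets with DNase I, because unheated lysates stay stringy. Add an equal volume of room-temperature 2× Laemmli buffer, giving 2% SDS and 5% β-mercaptoethanol. Leave half on the bench and put half at 37°C for 45 minutes. Load equal amounts beside identically treated untagged parasites, and take a long exposure. Look for a possibly faint band, perhaps as low as 45 kDa because these proteins can run fast, and keep whichever temperature shows it best.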